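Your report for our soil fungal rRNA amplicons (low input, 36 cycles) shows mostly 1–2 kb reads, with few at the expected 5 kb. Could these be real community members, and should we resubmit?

Some could be real, but most are probably off-target products or chimeras, which low input and 36 cycles favour. A 1 to 2 kb read is too short to span the full fungal operon, so I wouldn't use this run for community proportions.

Before resubmitting, align a few hundred short reads to rRNA references. Both primers around non-rRNA sequence indicate mispriming, missing internal sections suggest PCR artefacts, and a missing primer suggests breakage. Continuous fungal ITS sequence can still support an identification.

I would then resubmit, using 1 to 10 ng of gently extracted, inhibitor-cleaned DNA, long-range polymerase and 25 to 30 cycles. Pool triplicates, include a blank, and gel-purify roughly 3.5 to 7 kb to preserve natural length variation. If no 5 kb band appears, switch to full-length ITS.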